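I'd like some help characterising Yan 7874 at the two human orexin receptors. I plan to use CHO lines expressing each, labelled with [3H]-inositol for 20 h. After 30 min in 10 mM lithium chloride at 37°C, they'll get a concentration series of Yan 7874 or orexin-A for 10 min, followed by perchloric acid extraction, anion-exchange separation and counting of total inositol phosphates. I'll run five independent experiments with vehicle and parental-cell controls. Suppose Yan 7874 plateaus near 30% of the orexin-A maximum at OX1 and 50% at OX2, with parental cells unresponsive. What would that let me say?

Lithium blocks inositol phosphate breakdown, so the counts accumulated over 10 min report phospholipase C activity. Orexin-A defines the full response in each line, and the vehicle wells give the baseline to subtract. Because the parental cells do not respond, the signal from Yan 7874 depends on the introduced receptors. A compound that activates a receptor but levels off well below the natural agonist in the same cells is behaving as a partial agonist, and five independent experiments should readily distinguish 30% or 50% from both zero and 100%.

The point that needs thought is whether the two lines differ in receptor number or coupling efficiency, since a partial agonist's maximum rises with receptor reserve. Could that overturn the classification? Spare receptors make a partial agonist look fuller, because orexin-A reaches the cell's ceiling while the weaker ligand catches up. They would not make a full agonist plateau at half the reference response or less. Each percentage is also measured against orexin-A in the same line, so the conclusion at each receptor stands on its own. Expression matters only if you go further and claim greater intrinsic efficacy at OX2, since a modest difference in reserve could account for 50% against 30%.

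Fit each experiment separately, and report the mean pEC50 and maximum relative to that day's orexin-A, with confidence intervals. The pEC50 values will describe potency, which the plateau heights do not tell you.

You could then say that Yan 7874 is a partial agonist at both human orexin receptors for phospholipase C activation in these CHO lines, reaching about 30% of the orexin-A maximum at OX1 and 50% at OX2, with no detectable response in cells lacking the receptors.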